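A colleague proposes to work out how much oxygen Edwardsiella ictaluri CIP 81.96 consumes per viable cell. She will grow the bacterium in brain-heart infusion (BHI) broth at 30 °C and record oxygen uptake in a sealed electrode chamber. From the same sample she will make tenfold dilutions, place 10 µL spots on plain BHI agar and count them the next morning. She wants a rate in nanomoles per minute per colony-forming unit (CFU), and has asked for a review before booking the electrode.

The electrode work can stand, but the plates will not supply the number she needs to divide by. On plain BHI agar, CIP 81.96 grows as patches instead of separate colonies, even though it thrives in BHI broth. Guessing at those patches would carry straight into her answer, since a count that is half the proper value doubles the apparent respiration per cell. Bovine liver catalase in the agar at 100 U/mL makes this strain countable, so she should proceed as follows.

1. Autoclave the BHI agar and let it cool to 45–50 °C, because hotter agar damages the enzyme.
2. Mix in freshly dissolved, filter-sterilized catalase to 100 U/mL. With powder rated at 2,500 U/mg, that is 40 mg per litre. Pour at once and refrigerate the plates in the dark.
3. Grow the culture in plain broth as intended. Withdraw the counting sample when filling the chamber, so that both measurements describe the same suspension.
4. Record the fall in oxygen in nmol per mL per minute, and subtract the rate for sterile broth.
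5. Spot replicate 10 µL drops of each tenfold dilution on the catalase plates. Incubate overnight at 30 °C, count spots with well-separated colonies, and look again at 48 hours for late ones.
6. Multiply the mean colonies per spot by the dilution factor and divide by 0.010 mL to obtain CFU/mL.
7. Divide the corrected oxygen uptake by CFU/mL to obtain nmol per minute per CFU.

It remains unsettled whether every living cell forms a colony on the supplemented agar, so the result should be expressed per CFU, with the medium named, and should not be called a rate per living cell. She should order the catalase and book the electrode for a day when the new plates are ready.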